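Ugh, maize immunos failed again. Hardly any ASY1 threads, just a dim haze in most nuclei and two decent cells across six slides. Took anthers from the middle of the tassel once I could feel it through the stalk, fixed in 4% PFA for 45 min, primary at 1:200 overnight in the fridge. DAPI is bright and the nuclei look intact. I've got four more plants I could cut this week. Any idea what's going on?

My best bet is that most of the anthers were the wrong stage. ASY1 forms clear threads in leptotene and zygotene, looks diffuse earlier and weakens as chromosomes synapse. Feeling the tassel is only a rough guide, and your two good cells suggest the antibody works.

Look at the DAPI on your existing slides before cutting anything, then work through these:

1. Check the stage. Meiocytes should have large nuclei with fine chromosome threads, often bunched to one side in zygotene. If those are scarce, stage the next plant by squashing one anther per floret in acetocarmine and fixing the other two. Start with anthers around 1 to 2 mm, sampling along the tassel and keeping upper and lower florets separate, since the lower ones lag.

2. If the stage is right, suspect poor antibody access, especially if the good cells were isolated or broken open. DAPI gets through walls that stop antibodies. Extrude the meiocytes from the anthers and permeabilise for an hour in 1% Triton X-100 with 1 mM EDTA in PBS. If that fails, try a brief cellulase and pectolyase digest.

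3. If even freed, correctly staged cells are hazy, fixation may be masking the epitope, although 45 minutes is normal. Compare 20 and 45 minutes in fresh PFA, or try ten minutes of retrieval in hot 10 mM citrate, pH 6.

4. If threads appear but are uniformly faint, try a fresh primary aliquot at 1:50 and 1:100 with fresh secondary. Include a slide without primary to see how much haze is background.

Use just one plant for these comparisons. For the others, slit the stalk, take a few spikelets and tape it shut, so you only cut when they are ready. If the central spike is too old, try the bases of the side branches. Fix spare staged anthers and keep them in buffer at 4°C, so a repeat won't cost another plant.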